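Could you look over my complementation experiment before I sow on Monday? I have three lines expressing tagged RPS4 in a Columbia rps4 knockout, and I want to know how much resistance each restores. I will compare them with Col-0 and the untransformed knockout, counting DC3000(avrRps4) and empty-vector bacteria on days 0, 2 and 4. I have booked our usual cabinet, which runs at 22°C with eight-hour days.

Reset the cabinet to give 24°C at plant level from sowing through sampling. At 22°C, your untransformed knockout may be as resistant as Col-0, leaving nothing to rescue, partly because Columbia's own SNC1 gene compensates in the cool. At 24°C, expect a fully susceptible knockout and a resistant wild type, so a working transgene will stand out.

Reports from different groups disagree, so first try just those two controls at both settings. Don't take a match at one temperature as permanent redundancy. Once they separate reproducibly, add your tagged lines.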